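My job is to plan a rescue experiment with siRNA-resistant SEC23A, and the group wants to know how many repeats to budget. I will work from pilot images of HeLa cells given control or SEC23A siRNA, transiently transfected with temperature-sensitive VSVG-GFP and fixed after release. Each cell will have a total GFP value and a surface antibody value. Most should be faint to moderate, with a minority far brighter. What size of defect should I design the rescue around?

The budget depends on the defect, and here the defect depends on cargo load. SEC23A knockdown costs modest expressers about a tenth of their transport and high expressers nearly a third. A whole-dish mean would mostly reflect the modest majority, leaving me very little to rescue. Trimming the bright tail would remove my clearest signal.

So I'll keep every healthy GFP-positive cell, even those with no surface stain, and verify that neither camera nor staining saturates. For each, I'll divide surface signal by total GFP, subtracting background from both. Before comparing siRNAs, I'll fix shared GFP bins from the pilot distribution. Then I'll compare knockdown with control inside each bin, repeat by repeat, checking that expression matches and that shifting the boundaries preserves the conclusion.

Those expected sizes have little evidence behind them, so the power calculation gets my own per-bin differences and their variation between repeats. If the pilot shows the expected pattern, I'll budget around the bright bin, image extra fields to fill it, and report rescue separately for each expression range.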